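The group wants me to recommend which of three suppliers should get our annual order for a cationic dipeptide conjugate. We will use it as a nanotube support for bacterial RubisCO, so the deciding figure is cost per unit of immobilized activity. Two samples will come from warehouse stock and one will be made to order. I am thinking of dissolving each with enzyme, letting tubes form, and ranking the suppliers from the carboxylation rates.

That ranking might reward time spent in a warehouse. Newly made, unassembled peptide of this type can inhibit bacterial RubisCO, whereas older powder, sometimes already containing nanotubes, tends to give better rates. I could sign with the winner and then get poor activity from its first fresh delivery. Since isolated tubes have little apparent effect on the enzyme, they are what I should compare, and what we should use afterward.

First, I'll bring each sample to the same concentration, 15 mM, in enzyme-free 50 mM Bicine-NaOH containing 10 mM magnesium chloride at pH 8.0. Each gets sonicated for 15 seconds and rests at room temperature for 64–72 hours.

Second, I'll harvest the tubes with a one-hour spin at 418,000 g and 4 °C, draw off all the supernatant, and suspend them in unused buffer. I mustn't skimp here. I suspect free monomer is the inhibitor, but it could be trifluoroacetic acid remaining from manufacture, and this step covers both.

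Third, I'll set the scaffold to about 0.8 mg/mL and add RubisCO from a single stock to 1 mg/mL. The positively charged tubes should capture practically all of it, though I'll watch for precipitate. Pushing past 2 mg/mL to save peptide would reduce recovery.

Fourth, after 16–20 hours at 4 °C, I'll pellet once more, resuspend, and assay beside free enzyme kept equally long. I anticipate something between half and four-fifths of its rate. If the tubes cost far more than half, I'll revisit the loading or the choice of scaffold before buying anything.

Finally, I'll add the cost of all the powder and enzyme consumed and divide by the total activity recovered, using independent preparations to see the spread. Four days is a small price for a year's contract. The order will go to the supplier with the lowest cost per unit on preformed, isolated tubes.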